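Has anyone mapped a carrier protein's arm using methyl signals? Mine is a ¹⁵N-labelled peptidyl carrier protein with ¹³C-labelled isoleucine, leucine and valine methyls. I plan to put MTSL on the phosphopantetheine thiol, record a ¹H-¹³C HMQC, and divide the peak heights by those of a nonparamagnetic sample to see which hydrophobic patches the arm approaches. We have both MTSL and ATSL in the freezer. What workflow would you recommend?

Use MTSL for both spectra, and switch off the radical with ascorbate between them. Your denominator must come from a protein whose arm moves the same way, whichever nuclei you observe. Reduced MTSL differs by a single hydrogen. ATSL has an acetylated head group, which can be enough to hinder the arm and produce two long-lived forms. Signals near the contact site may then appear twice, despite a perfect mass spectrum. Picking either one raises your ratio about twofold, so a frequently visited patch looks distant.

1. Take methyl and amide spectra of the holo protein.
2. Incubate reductant-free protein with ten equivalents of MTSL at 20 °C for 16 hours, then run size exclusion and check the mass.
3. Complete all paramagnetic spectra. Include proton R₂ measurements, which are easier to interpret than heights. For amides, begin around 0, 8, 16 and 24 ms, and tune the methyl delays to their own decay.
4. Pipette five equivalents of ascorbic acid from a 200 mM stock into the same sample, and allow two hours at 25 °C. Never substitute DTT or TCEP, since they release the label.
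5. Check that the pH is unchanged and that the missing signals have returned to a steady height, then rerun everything.
6. Count peaks against both holo spectra, and discard any reference showing doubling. For amides, confirm that Δδ = √(0.5ΔδH² + 0.1ΔδN²) is small. A blank ZZ-exchange experiment cannot rule out very slow interconversion.
7. Form your ratios, and subtract reduced from paramagnetic R₂ to obtain Γ₂. A lost peak indicates only a passing approach within roughly 10 Å, and even a free arm broadens signals within about 12 Å of its serine.

The warning about ATSL rests on sparse amide evidence. It remains a reasonable fallback for an ascorbate-sensitive protein if it survives the same overlays.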